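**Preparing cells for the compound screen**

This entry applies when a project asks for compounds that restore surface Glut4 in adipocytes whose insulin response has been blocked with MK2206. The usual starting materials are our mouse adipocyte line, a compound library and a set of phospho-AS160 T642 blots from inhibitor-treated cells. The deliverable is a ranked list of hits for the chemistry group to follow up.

The ranking depends on the blocking dose. Too little drug leaves a response for compounds to amplify, while too much may hide hits through off-target effects.

1. **Base the dose on translocation.** A substantial T642 band can remain after Glut4 has completely stopped responding, so titrating to a blank lane overdoses the screen. Use blots only to verify Akt engagement. Glucose uptake is also unsuitable because it includes Glut1.

2. **Prepare two populations.** Express HA-Glut4-GFP with and without MK2206-resistant Akt2-W80A. Stay near endogenous levels, since overexpression can distort the response.

3. **Run the series.** Withdraw serum for two hours, give vehicle or 0.01–10 µM inhibitor in half-log steps for 60 minutes, then add 1 nM insulin for 30 minutes. Include insulin-free partners so that every dose has its own baseline.

4. **Quantify surface reporter.** Label HA without permeabilization and record background-corrected HA/GFP, which adjusts for expression. Score about 50 cells per condition in at least three experiments.

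5. **Select the lowest sufficient dose.** Calculate (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone). Accept the first dose within a preset, noise-appropriate limit, such as 5–10%. About 1 µM should be adequate, even if the band is still obvious.

6. **Require rescue before screening.** At that dose, mutant cells must translocate normally and reproduce the uninhibited insulin dose-response. Without drug, the mutant must have no effect. This attributes the block to Akt, as cell survival cannot. If rescue fails above 1 µM, the limit of established resistance, suspect mutant inhibition or off-target activity.

7. **Verify under screening conditions.** Experience elsewhere is inconsistent, so check block and rescue yourself, and retitrate after changing cells, insulin concentration or pre-incubation time.

8. **Report hits cautiously.** Rank them by translocation restored, but do not yet call them Akt-independent, because some Akt signaling may continue at this dose.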